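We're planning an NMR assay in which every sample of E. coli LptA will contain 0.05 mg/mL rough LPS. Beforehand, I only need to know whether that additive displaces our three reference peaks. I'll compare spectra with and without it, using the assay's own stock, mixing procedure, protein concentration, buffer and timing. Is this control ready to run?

You are adding a poorly soluble ligand, so the protein may encounter much less than you put in. Rough LPS can thereby make a real binder look inactive, which is why site mapping should begin with the better-dispersed smooth form.

But that misleads only someone who reads unchanged peaks as an inability to bind. You are asking what this exact mixture does to three peaks. Any LPS that is inaccessible in the control will be equally so in the assay, and the answer holds either way. Run the comparison with rough LPS as planned.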